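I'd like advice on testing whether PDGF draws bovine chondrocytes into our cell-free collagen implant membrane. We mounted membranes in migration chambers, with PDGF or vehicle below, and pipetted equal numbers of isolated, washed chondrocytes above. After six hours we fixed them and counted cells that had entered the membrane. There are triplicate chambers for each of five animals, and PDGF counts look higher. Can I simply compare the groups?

Yes, compare the counts directly. Implant counts can mislead when the cells come from cartilage cultured for weeks, because its eroding surface appears to release them and treatments can change that erosion. Labs disagree on how generally this happens, so check surfaces alongside counts if you move to explants. Here you supplied equal numbers of isolated cells, and there is no tissue to erode.

Have someone count coded membranes using the same field positions and the same depth threshold throughout. Average the fields within each chamber, then average the triplicates, leaving one PDGF value and one vehicle value per animal. Plot those five pairs and report the mean difference with its confidence interval. A paired t-test is reasonable, using log counts if the effect looks proportional.

A consistent increase supports greater migration into the membrane, since six hours allows little cell division. To claim that the movement is directional, add chambers with equal PDGF on both sides, which will show how much comes from a general rise in motility.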